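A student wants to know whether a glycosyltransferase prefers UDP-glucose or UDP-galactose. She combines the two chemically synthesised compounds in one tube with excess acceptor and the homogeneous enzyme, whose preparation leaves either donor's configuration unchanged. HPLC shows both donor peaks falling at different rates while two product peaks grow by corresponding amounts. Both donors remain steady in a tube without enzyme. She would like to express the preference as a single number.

An isomer's peak records the net effect of everything that makes or consumes it. For competing donors A and B, with free enzyme concentration E:

dA/dt = −kA × E × A − J

dB/dt = −kB × E × B + J

Here kA and kB are apparent specificity constants, and J is the net flow from A to B. That flow matters when a mixture is generated with an epimerase, since ultrafiltration can leave activity behind. A can then disappear even when kA is zero, and specificity must come from identified products and demonstrably epimerase-free reactions.

This student mixed synthetic donors, and nothing in her tube interconverts them. J is therefore zero, and her control excludes degradation. Dividing the equations cancels E:

dA/dB = (kA/kB) × A/B

Integration gives the usual competition formula:

kA/kB = ln(A/A₀) / ln(B/B₀)

She can read depletion directly and call both donors substrates. She should plot ln(A/A₀) against ln(B/B₀), using samples taken while both peaks are measurable and reverse reaction is negligible. The slope is the preference she wants.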